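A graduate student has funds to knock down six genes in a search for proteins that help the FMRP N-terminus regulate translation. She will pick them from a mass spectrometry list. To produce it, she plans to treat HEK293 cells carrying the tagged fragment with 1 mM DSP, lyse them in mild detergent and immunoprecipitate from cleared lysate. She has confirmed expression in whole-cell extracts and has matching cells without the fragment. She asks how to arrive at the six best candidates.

**Question 1. Which choice could spoil her shortlist before any scoring begins?**

The DSP concentration could. At 1 mM, most of this fragment can become insoluble, probably because its RNA-protein assemblies are joined into networks that sediment during clearing. She would then rank proteins from a small and possibly unrepresentative remainder. She should expect to work near 10 µM, about a hundred times lower. Halving the dose four times still leaves her above 60 µM, whereas the soluble window may lie at 1–10 µM.

**Question 2. How should she settle the concentration?**

She should dissolve fresh DSP in dry DMSO at 4.04 mg/mL (10 mM) and prepare 100× stocks for final doses of 0, 0.5, 1, 5, 10, 25, 50 and 100 µM. She treats washed cells in PBS for 30 minutes at room temperature, then quenches for 15 minutes with 20 mM Tris, pH 7.5. After lysis in 25 mM Tris, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol, she spins and saves both fractions.

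She loads equal cell equivalents on a reducing gel and blots for the fragment and its partner, endogenous FMRP. For each, she plots pellet signal divided by soluble signal. Her dose is the highest one before either ratio climbs clearly above its zero-DSP value. If 0.5 µM already raises a ratio, she goes lower. Cell density and volume must stay constant, so she can scale up by adding identical dishes.

**Question 3. What must she establish before choosing genes?**

Soluble bait is not necessarily crosslinked, and a benefit over omitting DSP is unproven. She should therefore look for larger species on a non-reducing gel and compare partner recovery with and without DSP. After confirming bait enrichment, she ranks proteins across at least three replicates against identically crosslinked cells lacking the fragment. Reproducibly enriched proteins make reasonable knockdown candidates, although their association may be indirect or bridged by RNA.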